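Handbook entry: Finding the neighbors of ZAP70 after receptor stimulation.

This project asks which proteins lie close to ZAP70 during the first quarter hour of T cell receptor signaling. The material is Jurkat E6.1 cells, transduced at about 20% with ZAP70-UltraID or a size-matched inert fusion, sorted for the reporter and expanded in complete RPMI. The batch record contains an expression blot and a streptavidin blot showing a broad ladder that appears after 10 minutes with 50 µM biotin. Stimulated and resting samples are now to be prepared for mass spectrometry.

A neighbor list arises when the ligase attaches biotin to nearby proteins, which are then captured on streptavidin and identified. Enough tagging must therefore occur during the pulse. In expanded primary human T cells, a brief pulse can leave no detectable signal, and the starting point there is 500 µM for 16 hours, or about 2 hours for a time course. Jurkat is a cell line, and this batch already labels in 10 minutes, so the standard procedure applies.

1. Grow the cells in their ordinary complete medium. The controls will account for the biotin it contains.

2. Prepare the bait, the inert fusion and untransduced cells, each with and without added biotin. These distinguish true neighbors from bystanders and naturally biotinylated proteins.

3. Divide each culture into resting and stimulated portions, so that every bait sample has controls in the same state.

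4. Add biotin to 50 µM for 10 minutes at 37°C, covering the interval of interest. Labeling for hours would mix early signaling partners with later ones.

5. Chill the cells and wash them thoroughly in cold PBS before lysis, because leftover biotin occupies the beads.

6. Blot a little of each lysate with streptavidin. The bait should exceed its no-added-biotin lane and differ in pattern from the inert fusion, which confirms that the day's labeling worked.

7. Reserve some total lysate, then capture the rest on streptavidin beads for analysis. The reserved portion helps separate changes in abundance from changes in proximity.

8. Check for enrichment of known partners, such as the CD3 zeta chain, and repeat with independent cultures, since hit lists can vary considerably between runs.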